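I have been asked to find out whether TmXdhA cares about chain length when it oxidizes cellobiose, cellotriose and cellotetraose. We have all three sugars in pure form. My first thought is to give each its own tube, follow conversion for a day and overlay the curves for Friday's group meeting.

Those curves alone would mislead me. TmXdhA converts these sugars at similar speeds separately, with nearly equal kcat/KM values, but takes cellotetraose fastest when they share a tube. So I need a fourth reaction containing 5 mM of each, with the enzymes tripled, and triplicates of all four. I'll sample at 1, 3, 7 and 24 hours and quantify each sugar and its acid by calibrated chromatography. Complete conversion erases the order, so Friday's ranking will come from mixed samples that are only partly oxidized.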